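Ion depth profiles are meant to show where calcium gathers at a simulated membrane. I've been reading why they make poor measures of binding: ions touching lipids share a depth with ions surrounded entirely by water. Only counting contacts separates them. My general note is that proximity can pass for attachment.

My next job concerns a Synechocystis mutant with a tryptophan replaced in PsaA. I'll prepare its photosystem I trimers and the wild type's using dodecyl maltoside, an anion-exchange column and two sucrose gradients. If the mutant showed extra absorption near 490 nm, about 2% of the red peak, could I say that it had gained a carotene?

My measurement also has no way of knowing where a molecule sits, and such measurements award a structure everything in its vicinity. The band is my depth slice, and carotenoid loosely associated with the trimer is my hydrated ion. In simulations the neighbours mask a difference, but mine could manufacture one. Unequal carryover can withstand two gradients and look like a mutation effect at 350–520 nm. One stray carotene per monomer would supply roughly that 2%, so I couldn't claim a new site.

I can't inspect contacts, but I can give loose pigment another chance to leave. I'll rerun both samples together on 10–30% sucrose, keeping the detergent at 0.05%, and overlay the difference spectra from before and after. If the bump goes and the red difference stays, it was carryover. Only if it holds its size and shape will I treat it as a candidate integral carotene.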